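A cell biologist might reasonably expect the recipe giving the strongest markers to give the best cells. In adult lung organoids, however, removing growth signals while chemically pushing cells to specialise can produce strongly marked but unhealthy clumps, from which intact cells are hard to recover. The reason is unknown.

Yeast geneticists meet a similar surprise. They remove selected proteins using a receptor that introduces each target to the cell's disposal system. Making a great deal of receptor can remove less target, possibly because the two partners end up on different receptors. What connects these cases is a pattern: the strongest setting need not work best.

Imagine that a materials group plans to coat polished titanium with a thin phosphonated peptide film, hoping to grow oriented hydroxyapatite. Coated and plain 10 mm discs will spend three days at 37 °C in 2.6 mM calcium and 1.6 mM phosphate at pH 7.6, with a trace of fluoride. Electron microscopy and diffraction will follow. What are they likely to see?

The design tests a delicate process under strong drive alone, where unwanted outcomes can overtake the intended one. Supersaturation takes the place of the severe recipe or the plentiful receptor, and apatite diffraction peaks, like cell markers, could look encouraging despite a poor product.

On tooth enamel, this kind of solution can leave disordered mineral whether or not a good template is present, probably because it precipitates by itself. Titanium may behave differently, but there is reason to suspect similar crusts on both sets of discs, and an undeserved verdict against the film.

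The group should test a slower-depositing medium before accepting that verdict. Artificial saliva, renewed daily for about six days, is a starting point borrowed from enamel. Incubating each medium alone for a day will help reveal sediment or cloudiness. They should favour one in which plain and unmodified-peptide discs gain little mineral, then look for aligned crystals in cross-sections of the coated discs.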